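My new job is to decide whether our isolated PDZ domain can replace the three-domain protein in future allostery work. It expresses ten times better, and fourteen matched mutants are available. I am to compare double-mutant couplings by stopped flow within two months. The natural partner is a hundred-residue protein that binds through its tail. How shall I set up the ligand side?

I'll be judging two constructs through a surrogate for their partner. But coupling energies belong to everything in the bound state, so my choice of surrogate could affect how different the constructs look.

My reflex would be a six-residue peptide with a dye on the end. If that gave large discrepancies, I would blame the missing domains and abandon our convenient construct, perhaps needlessly. Such discrepancies can disappear with a longer peptide even though affinity barely moves. There is no known reason, and too little evidence to assume that ours will do likewise.

So two lengths go into the first order: six and fifteen native residues, each with and without the same substitution. I'll run both constructs with both. If time gets tight, I'll restrict the longer peptide to the discrepant cycles and some near-zero ones. I'll subtract isolated from three-domain couplings, carry the errors through, and repeat several whole cycles. Differences that persist will count against the replacement. Any that vanish I'll record as specific to that ligand, without declaring either map the true one.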